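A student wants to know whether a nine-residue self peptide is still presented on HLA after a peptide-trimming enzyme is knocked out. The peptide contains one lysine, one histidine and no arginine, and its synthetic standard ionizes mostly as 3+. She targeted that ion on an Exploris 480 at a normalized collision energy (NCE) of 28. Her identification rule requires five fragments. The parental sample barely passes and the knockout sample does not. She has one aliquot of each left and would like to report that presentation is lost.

**1. Can she report the loss yet?**

She cannot, because her assay may be needlessly insensitive. The charge of three exceeds the count of two Arg, Lys and His residues. The extra proton probably makes the backbone break easily, so NCE 28 may be destroying the long fragments she needs.

**2. Given her five-fragment rule, is 23 a good correction?**

It is probably still too high. Her first guess should be the mid-teens, about half the default of 30, even if the 2+ ion prefers some ten units more. Several specific fragments can already be abundant there, so needing five is no reason to go higher. The gap between charge states varies and must be measured.

**3. What should she do before using the last aliquots?**

She should infuse the standard and scan NCE 4 to 42 in steps of 2, five times each in random order. After averaging, she should rank fragments of at least three residues, omitting precursor-derived ions, and take the energy where the fifth is most intense. She can then record a new reference spectrum, establish the detection limit, and rerun both samples. A negative result means only that the peptide is below that limit.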